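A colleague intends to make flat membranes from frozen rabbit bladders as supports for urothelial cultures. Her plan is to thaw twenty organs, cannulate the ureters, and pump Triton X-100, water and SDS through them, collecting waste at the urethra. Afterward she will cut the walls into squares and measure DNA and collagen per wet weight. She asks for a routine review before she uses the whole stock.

The outlet deserves the most attention. As planned, detergent will fill each organ. In frozen and thawed bladders from young Sprague Dawley rats, filling leaves two to three times the DNA per wet weight that drainage through a cut apex does. It also leaves a third to a half less collagen and a half to three quarters less glycosaminoglycan. Whether rabbit bladders behave likewise is an open question, but she has no need for a closed organ, so a pilot is worthwhile.

1. Thaw a few bladders for each arrangement, and reserve some untreated tissue as a reference.
2. Cannulate both ureters. Remove the apex in one group before any detergent enters, and leave the others to fill. Make a real cut, since the exposed edge may be part of why opening works.
3. Give both groups the same schedule. Start from the rat recipe of 1% Triton X-100 for 6 hours, deionized water for 1 hour and 1% SDS for 2 hours, pumped at 3 ml/min, then wash thoroughly. A larger organ may need different settings, and any change should apply to both groups.
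4. Stain sections with DAPI and measure wall thickness. A thin wall alone cannot tell her whether tissue has stretched or lost material.
5. Measure DNA and collagen per dry weight. Her proposed wet weight figures depend on retained water, which could alter the apparent gap.
6. Decide whether the membranes must meet the customary limit of 50 ng DNA/mg dry weight. Even opened rat bladders hold around 40 ng/mg wet weight, which probably puts them over it. She can try nuclease, but would have to verify that it helps.

The remaining stock should stay frozen until the pilot is read. If the groups match, she can use whichever shape is handier. If the opened organs do better, she should remove the apex from all the rest.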